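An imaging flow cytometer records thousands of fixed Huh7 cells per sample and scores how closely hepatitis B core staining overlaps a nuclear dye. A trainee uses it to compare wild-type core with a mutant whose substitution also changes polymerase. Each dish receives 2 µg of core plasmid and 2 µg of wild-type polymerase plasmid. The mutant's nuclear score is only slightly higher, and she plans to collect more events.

**Will more events reveal the mutation's full effect?**

No. Abundant polymerase tends to retain core in the cytoplasm, a bias that counting cannot remove.

**How should she change the transfection?**

She should start with polymerase below one-fifth of the core plasmid mass, perhaps 0.25 µg per 2 µg, balancing with empty vector. This limit is approximate, so she should also test less and none.

**What makes the comparison fair?**

She needs her own wild-type baseline with matching dose, timing and antibody, and comparable expression by immunoblot. Early or sparse wild-type core can itself be nuclear.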